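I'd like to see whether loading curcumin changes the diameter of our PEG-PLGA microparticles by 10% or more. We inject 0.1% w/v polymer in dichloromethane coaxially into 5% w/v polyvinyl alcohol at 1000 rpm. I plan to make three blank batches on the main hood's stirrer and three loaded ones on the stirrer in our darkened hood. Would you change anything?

Yes, move the blanks. In this very process, a different stirrer at the same setting can change mean diameter by about a third, which would pass for a curcumin effect even with tight replicates. The reason is unsettled, and the evidence goes no further than two models. Using both hoods would first require three blank batches on each stirrer, with the difference in means and the batch scatter both well below 10%. It is less work to make all six batches on the darkened hood's stirrer with one bar, vessel and needle, so do that.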